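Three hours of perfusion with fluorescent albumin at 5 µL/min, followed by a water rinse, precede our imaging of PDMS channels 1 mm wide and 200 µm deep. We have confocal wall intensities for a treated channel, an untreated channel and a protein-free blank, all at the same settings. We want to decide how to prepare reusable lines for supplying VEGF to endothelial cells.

Brightness is approximately background B plus a term proportional to bound protein. Hence R = (treated − B)/(untreated − B) measures remaining adsorption.

Lowering R requires a blocker that stays put. Ethanol scarcely swells PDMS, so MPC polymer applied from it probably anchors poorly, and R can remain near one. A swelling solvent should instead let chains enter and become trapped.

Therefore, in a hood, fill and drain the channels with 0.5 wt% Lipidure-CM5206 in 1:9 (v/v) ethanol/chloroform, and dry completely. This blocking resists ethanol washing and heat sterilisation. The mechanism is inferred and evidence slim, so remeasure R after cleaning.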